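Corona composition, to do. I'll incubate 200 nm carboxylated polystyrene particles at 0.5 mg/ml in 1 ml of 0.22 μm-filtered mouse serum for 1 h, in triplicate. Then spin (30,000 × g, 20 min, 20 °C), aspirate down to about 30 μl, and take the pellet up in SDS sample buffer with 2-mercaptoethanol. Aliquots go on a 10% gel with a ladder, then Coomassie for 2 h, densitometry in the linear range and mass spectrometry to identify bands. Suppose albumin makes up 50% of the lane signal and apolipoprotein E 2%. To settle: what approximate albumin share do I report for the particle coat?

Coomassie responds to all the protein loaded, whether it was bound to a particle or dissolved in the liquid around it. Here there is one spin and no wash, so the 30 μl left in the tube is essentially whole serum, and it goes into the sample buffer with the pellet. At roughly 50–60 mg/ml, that contributes 1.5–1.8 mg of protein, about half of it albumin.

How much could the coat contribute? Polystyrene spheres of 200 nm have about 29 m² of surface per gram, so 0.5 mg offers about 0.014 m². At a rough coverage of 2–5 mg/m², I get 30–70 μg of bound protein. Free serum therefore outweighs the coat by some 20–60 times and supplies about 95% or more of the lane. Polystyrene is only slightly denser than serum, so incomplete pelleting could make that ratio worse.

If I left the particles out altogether, I'd expect nearly the same lane, with albumin at around 50%. I'd also see about that figure if the coat contained no albumin. Filtering the serum doesn't remove dissolved protein, and neither linear densitometry nor mass spectrometry can tell me where an albumin molecule came from. Apolipoprotein E at 2% is well above its usual share of serum protein, which hints at real enrichment, but its share of the coat could be far larger than 2%.

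I can't report an albumin share for the coat from this preparation, because the 50% mainly describes leftover serum, and the background is too large to subtract reliably. I'd repeat it with about three rounds of resuspension in 1 ml of PBS and pelleting, checking particle recovery and moving to a fresh tube before elution. With a particle-free serum blank processed identically and coming out nearly empty, I could then report albumin's share of the stained hard corona.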